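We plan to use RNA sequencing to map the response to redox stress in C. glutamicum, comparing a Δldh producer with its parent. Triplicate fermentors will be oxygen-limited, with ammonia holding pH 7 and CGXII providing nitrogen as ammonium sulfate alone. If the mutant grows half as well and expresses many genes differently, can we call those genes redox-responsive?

**Best answer:** You would be assigning everything to one manipulation while the cells live on a simplified medium. Under such conditions, an effect can depend on what was omitted. Whether red light raises the nitric oxide signal in buffered retinal pigment cells, for example, depends on the fuel supplied, possibly through its route into respiration.

Your deletion also cuts acid output, and with it the ammonia delivered. Nutritional and slow-growth responses could therefore inflate your list of redox genes.

So you could not conclude that yet. The halved growth of Δldh in urea-free CGXII can return to about the parent's with urea, although nobody has established why. Grow both strains with and without 5 g/L filter-sterilised urea, record ammonia delivery and residual ammonium, and sequence all four groups. Differences that persist at matched growth are better candidates, though still unproven. Measure product per dry biomass too, and if the mutant leads, shortlist it for fed-batch with urea, where it may beat its parent.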